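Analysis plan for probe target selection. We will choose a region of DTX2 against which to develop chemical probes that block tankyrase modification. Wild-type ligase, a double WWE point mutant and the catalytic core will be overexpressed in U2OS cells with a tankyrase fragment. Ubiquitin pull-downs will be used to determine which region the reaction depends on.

We will add residues 176-622, lacking only the WWE region, before declaring any requirement. In HEK293T cells this overexpressed deletion binds and monoubiquitylates the fragment, although the point mutant does not induce modification and the core does not bind. To check U2OS cells, we will titrate each construct over three doses and compare signal above empty vector at equal soluble protein. A failed deletion will trigger folding checks. An active one will establish that the remainder suffices here, without excluding WWE probes that affect intact DTX2. In that event, we will include the remainder among our probe targets.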